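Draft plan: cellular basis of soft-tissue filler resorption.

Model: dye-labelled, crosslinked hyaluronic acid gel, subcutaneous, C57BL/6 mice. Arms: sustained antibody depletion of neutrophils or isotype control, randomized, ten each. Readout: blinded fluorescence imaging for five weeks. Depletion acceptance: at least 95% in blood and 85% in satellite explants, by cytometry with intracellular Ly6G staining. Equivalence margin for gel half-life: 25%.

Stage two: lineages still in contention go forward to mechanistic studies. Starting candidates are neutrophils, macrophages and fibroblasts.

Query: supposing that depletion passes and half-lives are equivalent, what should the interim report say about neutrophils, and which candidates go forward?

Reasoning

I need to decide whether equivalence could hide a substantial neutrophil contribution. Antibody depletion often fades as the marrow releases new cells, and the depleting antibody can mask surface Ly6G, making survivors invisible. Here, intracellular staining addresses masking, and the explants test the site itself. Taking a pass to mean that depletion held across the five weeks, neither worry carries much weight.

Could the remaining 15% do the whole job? Ruling that out assumes that resorption slows in proportion to neutrophil number, and nothing in the plan tests this. The acceptance threshold says how many cells must go, without establishing how few are enough. Oxidants cleave hyaluronic acid, and a trickle of fresh, functional neutrophils over five weeks might supply plenty. Equivalent half-lives could therefore occur whether neutrophils are irrelevant or are the main cause, however narrow the confidence interval.

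The interim report should say that antibody depletion, at the levels achieved, did not appreciably change resorption, and that even a major neutrophil role remains unresolved. It should claim neither dispensability nor compensation.

Stage two needs a test that surviving cells cannot escape, so I would compare gp91phox-deficient mice, which lack the oxidative burst, with controls matched for sex and background. Stalled resorption would implicate phagocyte oxidants, though it would not exclude macrophages as a source. Neutrophils go forward alongside macrophages and fibroblasts.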